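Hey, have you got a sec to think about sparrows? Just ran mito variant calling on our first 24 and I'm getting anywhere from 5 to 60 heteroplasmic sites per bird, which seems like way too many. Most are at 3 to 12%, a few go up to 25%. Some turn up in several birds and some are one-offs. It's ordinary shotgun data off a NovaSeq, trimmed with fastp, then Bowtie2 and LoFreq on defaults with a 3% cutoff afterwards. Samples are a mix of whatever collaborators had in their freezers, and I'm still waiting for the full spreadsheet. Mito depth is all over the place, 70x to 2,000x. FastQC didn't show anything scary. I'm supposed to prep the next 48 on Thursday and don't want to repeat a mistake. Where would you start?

I'd start by plotting sites per bird against the ratio of mitochondrial to nuclear depth, because my best bet is nuclear copies of mtDNA (NUMTs) showing through in blood samples. Bird red cells are nucleated and have little mtDNA, so at 70x mito and 10x nuclear, one NUMT could contribute about 14% of reads. Mito reads as a fraction of total reads will do for a quick plot. If the mito-poor birds have the most calls, that's probably it. Ask your collaborators today for just the tissue types.

Then remap to the mito and a sparrow nuclear assembly together, remove duplicates, and require mapping quality 20 and base quality 30. In IGV, NUMTs tend to show as linked minor alleles recurring across birds. Assemblies miss some, so mask any stubborn stretches. A reference from a distant maternal lineage can also inflate counts, so if the worst birds have the most fixed differences from yours, see whether remapping to their own lineage helps before masking.

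Next I'd suspect thin support, since 3% of 70x is only two reads. Require about ten supporting reads, spread over both strands, and compare birds only at a threshold they can all support. One-offs near read ends, mostly C to T or G to A, suggest damage in older samples, so clip the ends and call again.

Cross-contamination is the other one to check before Thursday. It gives a bird many minor alleles at a similar fraction, spread around the molecule and matching another bird's haplotype. If you see that, re-extract those samples with a blank, and use unique dual indexes regardless, since NovaSeqs hop indexes.

For the next 48, choose muscle or liver where you can, spread tissues and collaborators across batches, and aim for 500 to 1,000x for calls at 3%. Deeper sequencing won't fix blood, because the NUMT fraction stays the same. For those birds, use a higher cutoff or enrich by long-range PCR with two overlapping amplicons. If the spreadsheet is late, prep the known tissues and hold the rest.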